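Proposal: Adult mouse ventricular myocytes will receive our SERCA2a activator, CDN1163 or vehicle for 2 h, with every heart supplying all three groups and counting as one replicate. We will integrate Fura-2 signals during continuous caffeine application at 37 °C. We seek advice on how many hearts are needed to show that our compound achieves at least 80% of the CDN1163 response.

Review: Pseudoreplication is the customary objection, but you already count hearts rather than cells. My concern is that the target is a fraction of another treatment's integrated signal. Integrals reward duration as well as height, so a comparator that prolongs the signal sets an inflated goal, and replication only measures the bias more precisely.

CDN1163 may be such a comparator. In HL-1 cells, this exposure heightens the caffeine peak and, depending on dose, takes half-decay from about 3 s up to 50 s, conceivably by impeding Na⁺/Ca²⁺ exchange. Other activators remain at 3–5 s. Should adult myocytes share this behaviour, your compound could load stores equally well and still fail.

Replace the 80% criterion with an increase in peak amplitude over same-heart vehicle. Run a pilot including CDN1163, sampling at least every 2 s for up to three minutes, to learn whether decay slows here. Calculate the number of hearts from the between-heart variation in the amplitude ratio and the smallest gain you would value. Specify half-decay as an off-target check on every recording, tentatively treating more than twice vehicle as confounded.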